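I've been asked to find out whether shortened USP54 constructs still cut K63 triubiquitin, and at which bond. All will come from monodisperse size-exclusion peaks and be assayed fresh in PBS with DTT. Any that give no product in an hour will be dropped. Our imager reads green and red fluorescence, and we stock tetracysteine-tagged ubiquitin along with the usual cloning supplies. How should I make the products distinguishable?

Aggregation is the usual fear with truncations, but taking monodisperse peaks deals with that.

To identify the bond I have to mark one end of the chain, so my marker will be sitting beside the enzyme as it works. Anything with enough chemistry to attach to one protein may also act on another, and a pass-or-fail screen would blame the resulting slowness on the protein under test.

Our tagged stock would lead me to FlAsH, which is known to impair USP54. Perhaps the arsenical attacks the catalytic cysteine or the zinc sites, though that's unproven. A weak but working construct could slip below detection, and I'd conclude that I had deleted something essential.

So I'll leave that stock alone and make an acceptor ubiquitin with its final glycine replaced by a short tail containing one cysteine. It can only occupy the proximal position. After joining it to K63 diubiquitin, I'll label with 1.1 equivalents of TAMRA–maleimide, quench with DTT, and remove free dye. Before tuning enzyme amounts, I'll check by Coomassie that the parent construct consumes labeled and unlabeled chains equally fast.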